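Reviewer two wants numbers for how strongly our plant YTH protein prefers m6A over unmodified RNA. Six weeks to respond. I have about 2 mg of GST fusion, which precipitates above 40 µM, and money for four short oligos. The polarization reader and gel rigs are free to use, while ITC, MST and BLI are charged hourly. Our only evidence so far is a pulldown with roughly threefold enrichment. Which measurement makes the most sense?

Use fluorescence polarization, which gives equilibrium Kd values for free with little protein.

1. Order one 12 to 15 nucleotide sequence from your pulldown bait four ways: with and without m6A, each FAM-labelled and unlabelled. Order now, as synthesis can take weeks.
2. Titrate protein in twofold steps from 20 µM against 5 nM probe in RNase-free 20 mM HEPES pH 7.5, 150 mM NaCl and 0.01% Tween 20. Include a GST control. Nonspecific binding at low salt can mask a preference. This varies between proteins and labs, so check 250 and 400 mM too before choosing your buffer.
3. Compete with both unlabelled RNAs, which checks for dye effects and measures weak binding without more protein.
4. Report apparent Kd values and their ratio from three independent experiments, stating the salt concentration. If unmodified RNA barely binds, give a lower limit on selectivity.

If the polarization change is too small, use the same labelled RNAs in a gel shift.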